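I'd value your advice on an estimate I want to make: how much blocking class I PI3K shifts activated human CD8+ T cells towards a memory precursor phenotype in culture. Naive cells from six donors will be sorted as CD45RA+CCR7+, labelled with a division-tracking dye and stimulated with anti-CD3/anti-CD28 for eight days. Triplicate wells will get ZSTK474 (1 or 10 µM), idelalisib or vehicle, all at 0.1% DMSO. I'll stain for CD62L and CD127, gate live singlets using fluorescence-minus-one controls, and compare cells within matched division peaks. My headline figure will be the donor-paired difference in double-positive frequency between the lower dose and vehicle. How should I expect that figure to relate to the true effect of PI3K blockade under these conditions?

Let's start with what else could raise the double-positive frequency. We might worry that ZSTK474, being ATP-competitive, also inhibits protein kinases. The one that would matter most is mTOR, since inhibiting it favours memory features. To distort our figure, though, direct inhibition at 1 µM would have to rival the effect of PI3K blockade itself. ZSTK474 inhibits class I PI3Ks at roughly nanomolar to tens of nanomolar concentrations in enzyme assays, is much weaker against mTOR and has little activity against protein kinases generally. Reduced mTOR signalling downstream of PI3K is part of the effect we want. Off-target activity is more plausible at 10 µM, but that dose doesn't enter our headline. Idelalisib also gives us a chemically unrelated check, although its preference for the delta isoform may make its effect smaller.

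Next, our naive cells start out positive for both CD62L and CD127, so a drug that simply held back activation could appear to generate memory precursors. That could be a large bias in a bulk comparison, but we are comparing within matched division peaks, which separates undivided cells from those that retain the markers after dividing. We just need to calculate the headline from divided peaks that are resolved and populated in both arms. It then describes the phenotype shift at a given division history. DMSO is matched, and pairing takes care of donor baselines.

So we should expect the figure to be a fair estimate of the effect of class I PI3K blockade on this phenotype, with no material inflation from off-target kinase activity. It will most likely be positive, with more CD62L+CD127+ cells at 1 µM than in vehicle and idelalisib moving in the same direction. We can report it as planned.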